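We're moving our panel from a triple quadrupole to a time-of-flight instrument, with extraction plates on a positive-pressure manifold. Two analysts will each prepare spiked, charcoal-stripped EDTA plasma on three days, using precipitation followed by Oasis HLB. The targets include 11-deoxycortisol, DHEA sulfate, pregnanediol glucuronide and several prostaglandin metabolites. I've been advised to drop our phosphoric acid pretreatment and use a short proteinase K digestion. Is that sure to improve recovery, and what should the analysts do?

Yes, you can plan on better recovery. In spiked, stripped plasma taken through precipitation and solid-phase extraction, phosphoric acid reduces recovery and a short proteinase K digestion increases it. That happens during preparation, so changing the mass spectrometer doesn't alter it. Expect class averages of roughly 75% or better, which is not a promise for every individual compound.

The reason for the gain is less settled. The enzyme may release analytes from protein that ends up in the pellet, or the calcium and warm shaking may be responsible. The procedure includes all three and works either way.

Give both analysts these instructions.

1. Dispense 250 µL of spiked plasma and 10 µL of internal standards at 50 ng/mL. Mix at 4 °C for 5 minutes, adding no acid.
2. Pipette in 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride. As a starting setting, incubate for 15 minutes at 37 °C and 2000 rpm. This is the key change, and it must precede precipitation.
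3. Precipitate with 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol. At 4 °C, shake for 10 minutes at 1200 rpm and spin for 10 minutes at 3220 × g.
4. Combine 375 µL of supernatant with 225 µL of water. This gives about 25% methanol, low enough for polar targets to be retained.
5. Condition 10 mg HLB wells with 500 µL of acetonitrile and then 500 µL of water, and load the samples.
6. Wash with water followed by 5% acetonitrile, then elute with acetonitrile, using 500 µL each time.
7. Evaporate under nitrogen at 45 °C and redissolve in 100 µL of 2:3 methanol/water.

Take the acid off the worksheet and use this digestion for all six batches.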